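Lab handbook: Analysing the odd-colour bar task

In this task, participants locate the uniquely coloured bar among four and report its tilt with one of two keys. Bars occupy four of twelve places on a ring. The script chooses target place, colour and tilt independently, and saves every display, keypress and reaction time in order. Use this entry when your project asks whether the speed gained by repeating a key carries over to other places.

A quick comparison with the previous trial can wrongly suggest that nothing carries over, since older responses may help where the newest does not. Support for delayed transfer is still slim, so measure it.

1. Code eight lags before cleaning, because deletions shift the history. Record response and colour matches (±0.5), target separation d, and whether the current place held a target, a distractor or nothing.
2. Enter response, place category, their interaction and colour for every lag in one mixed regression of reaction time. Let effects vary, since participants differ.
3. Estimate the different-place benefit at lag one, over prespecified older lags, and as their difference. Both benefits must be demonstrably negligible before you claim strict specificity.
4. Replace the response terms with Σ match_k × λ^(k−1) × g(d_k), where k is lag and 0 < λ < 1. Compare each participant's AIC for uniform g, same-place-only g and g = exp(−d/σ), fitting λ and σ, because transfer may be partial.
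5. Predict held-out blocks and overlay predicted and observed lag curves, because even the winner can mistime transfer.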